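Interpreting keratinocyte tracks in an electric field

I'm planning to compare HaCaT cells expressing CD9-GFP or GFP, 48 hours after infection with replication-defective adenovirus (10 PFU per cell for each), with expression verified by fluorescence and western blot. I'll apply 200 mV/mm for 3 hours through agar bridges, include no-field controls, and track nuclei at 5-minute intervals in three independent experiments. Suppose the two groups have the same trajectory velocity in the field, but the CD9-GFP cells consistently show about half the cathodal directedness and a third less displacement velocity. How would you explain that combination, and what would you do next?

Trajectory velocity measures path length per unit time, displacement velocity measures net start-to-end distance per unit time, and directedness measures the angle of that displacement to the field. Cells that move equally fast but hold a cathodal heading less well will wander more and cover less net distance, so one change can explain both reductions.

Could nuclear jitter inflate path lengths and hide a real slowing? It would have to rival the true step, roughly a few micrometres per frame. That is unlikely with well-resolved nuclei, and recalculating at 15-minute intervals would expose it. Viral burden or GFP could also affect migration, but dose and tag are matched and speed is preserved. If CD9 had no effect on steering, both groups should show similar directedness.

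The likeliest explanation is that CD9 overexpression impairs directional migration while sparing motility. Next, compare straightness and turning angles in the existing no-field tracks. Lower persistence there would suggest a general polarity defect, whereas normal persistence would point to field sensing or its coupling to polarity. Then reverse the field to measure reorientation time, image leading-edge polarisation, and test whether CD9 knockdown has the opposite effect, with rescue by re-expression.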